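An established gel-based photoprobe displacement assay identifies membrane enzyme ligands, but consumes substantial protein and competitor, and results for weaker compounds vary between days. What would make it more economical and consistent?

I would first lower the probe concentration and shorten the irradiation. Excess probe raises the amount of competitor needed, while long exposures let covalent labeling accumulate as reversible ligands exchange. Both particularly penalize weak compounds, pushing them toward concentrations where solubility varies between days. Run one probe titration and UV time course, then work at or below the probe's apparent Kd and within the linear part of the time course. For simple competition, dropping from ten times Kd to half of Kd cuts the competitor needed about sevenfold.

Next, shrink reactions to 10 to 20 µL and load most of each one. With in-gel fluorescence, 0.1 to 0.5 µg of purified enzyme or 5 to 10 µg of membrane protein per lane is a reasonable starting point. Keep the enzyme concentration below the probe's Kd where possible to limit depletion. Less membrane or detergent also leaves more lipophilic compound free. If signal becomes limiting, try a near-infrared dye or membranes with higher expression.

For consistency, use single-use aliquots of one preparation, and fix the lipid, detergent and DMSO content, with DMSO around 1%. Preincubate competitors for 30 minutes, then irradiate on a chilled block at a fixed distance from a warmed-up lamp. Check weak compounds for precipitation in the actual buffer. Include vehicle, a saturating reference ligand and a weak reference on every gel, and normalize to total protein. If the weak reference drifts too, suspect the preparation or UV dose. If only certain compounds drift, suspect their stocks or solubility.

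Screen at two concentrations in duplicate, saving full curves for hits. If you have hundreds of compounds, a plate assay may repay its development. Fluorescence polarization suits purified enzyme with a tight fluorescent ligand, while an activity assay is better if there is a convenient substrate. Keep the gel for confirmation, and validate the new conditions against a few known ligands first.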